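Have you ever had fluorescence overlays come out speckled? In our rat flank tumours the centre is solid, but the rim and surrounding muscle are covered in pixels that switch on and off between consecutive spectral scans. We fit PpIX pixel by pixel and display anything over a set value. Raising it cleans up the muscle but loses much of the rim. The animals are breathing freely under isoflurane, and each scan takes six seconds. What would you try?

That pattern usually means noise is carrying weak pixels back and forth across your threshold, so raising it inevitably costs you rim. No single value suits every pixel, because the detection limit varies with blood content and illumination. I would bin the spectral images 4 × 4 before fitting, then display pixels whose PpIX amplitude exceeds about three times its fitted uncertainty. Requiring a small cluster of neighbours, or detection in two of three scans, removes most remaining speckle. Check the false positive rate on muscle well away from the tumour.

Breathing is the other likely contributor. A six-second scan spans several breaths, so a rim pixel can sample tumour at one wavelength and muscle at the next, distorting its spectrum. To separate the two, take ten scans of a live rat and ten immediately after a scheduled euthanasia, with the same settings. Flicker that persists is noise, while flicker that disappears was motion. In existing data, motion shows as edges shifting between bands and residuals concentrated along boundaries.

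If motion matters, support the tumour-bearing flank without compressing it and register the bands before fitting. Should that fall short, trigger each band during the pause after expiration.

If muscle remains consistently positive after averaging, make sure the fit includes a measured autofluorescence spectrum, remembering that normal tissue can contain some real PpIX. A graded colour overlay will also show the rim more faithfully than a hard cutoff. Try an opacity of max(0, 1 − h/a), where a is the PpIX amplitude and h is its 99.99% confidence half-width, leaving pixels transparent when a is zero or negative. Marginal pixels then fade instead of blinking.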